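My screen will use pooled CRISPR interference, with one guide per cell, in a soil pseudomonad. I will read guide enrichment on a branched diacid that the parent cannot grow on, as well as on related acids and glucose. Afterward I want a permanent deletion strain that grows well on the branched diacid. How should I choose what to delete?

Delete the leading gene and measure growth, since huge enrichment over nongrowing cells can mean little growth. If it disappoints, add a regulator deletion, even one that fails alone. Try a weakly positive hit with catabolic neighbors and strong enrichment on related acids but not glucose.

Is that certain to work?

No. The precedent is one Ralstonia repressor pair on glutarate, from transposon data. But single guides do not test combinations either, so compare the double with both singles and the parent before abandoning either gene.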